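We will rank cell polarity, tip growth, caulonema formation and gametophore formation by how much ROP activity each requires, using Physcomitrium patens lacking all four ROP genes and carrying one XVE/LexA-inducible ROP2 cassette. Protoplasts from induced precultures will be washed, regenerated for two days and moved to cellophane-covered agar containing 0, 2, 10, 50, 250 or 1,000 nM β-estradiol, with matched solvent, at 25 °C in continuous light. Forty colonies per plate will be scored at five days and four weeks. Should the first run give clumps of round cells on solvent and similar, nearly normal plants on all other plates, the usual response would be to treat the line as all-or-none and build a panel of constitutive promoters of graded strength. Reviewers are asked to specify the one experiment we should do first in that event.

Similar plants from 2 to 1,000 nM would tell you that the whole transition lies somewhere between zero and 2 nM, where you have no plates. Before calling that a switch, ask whether 2 nM is really a low dose. Estrogen receptor binding domains typically have affinities from a few tenths of a nanomolar to about one nanomolar, which would mean roughly 65 to 90% occupancy. That ignores uptake and metabolism, but XVE is a strong activator, and rescue may need only a fraction of its output. Depletion is unlikely to help much either: an assumed 25 ml plate holds 50 pmol against a tiny initial mass of tissue.

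Could carryover explain the rescue? Estradiol and ROP2 from the preculture might contribute at five days, but the solvent plants share that history and end up round. The same control excludes leak sufficient for rescue. Estradiol decay in continuous light would make the low doses fail late, so it cannot explain their looking normal at four weeks.

A true switch remains possible, since ROP polarization involves positive feedback. However, if that switch lies downstream of expression, constitutive promoters would meet it too, after months of construction. Your data also could not distinguish it from thresholds at, say, 0.02 and 0.5 nM, a 25-fold separation that would give exactly the ranking you want. Measuring ROP2 at the existing doses would show whether expression had plateaued, but either answer would send you to lower concentrations.

I would therefore first repeat the experiment with the same line, using solvent and threefold dilutions from 2 nM down to about 1 pM, and score all four traits at both times. Record them colony by colony, so that intermediate plants can be distinguished from mixtures of rescued and unrescued ones. I am confident this is the right next experiment, though less sure that all four thresholds will separate.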